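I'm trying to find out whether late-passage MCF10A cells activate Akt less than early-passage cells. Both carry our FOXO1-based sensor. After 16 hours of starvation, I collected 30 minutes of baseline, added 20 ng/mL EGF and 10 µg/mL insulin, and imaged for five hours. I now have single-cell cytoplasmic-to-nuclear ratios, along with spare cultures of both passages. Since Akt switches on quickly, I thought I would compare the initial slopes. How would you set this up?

Compare the sustained levels instead. Akt does activate within minutes, but under your conditions the sensor needs about an hour to become specific for it. Other kinases probably contribute to the initial slope, so a difference between passages could have another cause.

Use the spare cultures to locate a trustworthy interval. Repeat the stimulation after pretreatment with vehicle, MK2206 alone or ipatasertib alone, at the lowest fully effective doses, and include unstimulated wells. Expect the drug-treated traces to climb, fall back within roughly an hour, and stay down.

At each time, divide the population median change from baseline under each drug by the change under vehicle. Begin scoring once that fraction remains near zero for both drugs in both passages.

If this has happened by 90 minutes, return to your existing movies and take each cell's median ratio over 90-300 minutes, minus its baseline median. Compare those scores across independent cultures.

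Your stimulus is strong, so if both passages flatten against the same ceiling, repeat at lower doses before calling them equal.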